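A protein purifier would naturally assume that droplets which dissolve today will dissolve tomorrow. Yet some proteins condense when their solubility tag is removed, and then keep changing as they stand. Arginine can disperse the young droplets but has more trouble with old ones. More generally, material left waiting may cease to be the material that was prepared.

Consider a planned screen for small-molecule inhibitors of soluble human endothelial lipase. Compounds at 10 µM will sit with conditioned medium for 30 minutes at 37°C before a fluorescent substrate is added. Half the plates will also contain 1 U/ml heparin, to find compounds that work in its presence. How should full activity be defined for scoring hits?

Like the droplets, the enzyme ages before it is tested, and mixtures that age at different speeds will drift apart without any help from a compound. The analogy cannot tell us what heparin does. The limited evidence on this lipase is that, under these conditions, it cuts the half-life from about 25 minutes to 15, by an unknown route. Scored against heparin-free wells, an inert compound would seem to inhibit by around 40%, filling whole plates with false hits.

The purifier can act early, whereas this screen includes its delay on purpose. Heparin speeds the lipase's inactivation, despite shielding it from the natural inhibitor ANGPTL3, so full activity must be defined separately in its presence. Put solvent-only wells on every plate, with the same heparin concentration and the same 30 minutes of warming as the compounds. Read at room temperature, and divide each blank-subtracted slope by that of its matched wells. Dividing by a time-zero reading will leave the error in place.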